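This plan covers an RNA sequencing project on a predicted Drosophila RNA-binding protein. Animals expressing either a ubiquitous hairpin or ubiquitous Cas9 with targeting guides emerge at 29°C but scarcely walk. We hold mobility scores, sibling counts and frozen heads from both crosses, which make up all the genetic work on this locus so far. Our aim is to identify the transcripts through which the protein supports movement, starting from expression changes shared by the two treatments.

Immobility is a common endpoint of unrelated injuries, so RNAi and somatic CRISPR can both produce it even when their target is dispensable. Their shared expression changes could then simply describe sick flies. Sequencing will therefore wait for a test of germline nulls.

We will recover two independent frameshifting deletions of essential coding sequence, verify them by sequencing, and check for overlapping genes. Trans-heterozygotes and controls will be reared at 29°C, with vials inverted before eclosion. We will score walking and compare genotype counts with Mendelian expectations.

If nulls are immobile, we will sequence heads from null, control and rescued flies, and prioritize changes that rescue reverses.

If nulls walk normally, each reagent will be tested in null and wild-type backgrounds. We will compare affected-to-unaffected counts using an odds ratio and its confidence interval. Immobility that persists without a functional target will be classed as an artifact, and that reagent's samples will be excluded. Protection will prompt a study of genetic compensation. Normal walking will not be taken to exclude subtler defects.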